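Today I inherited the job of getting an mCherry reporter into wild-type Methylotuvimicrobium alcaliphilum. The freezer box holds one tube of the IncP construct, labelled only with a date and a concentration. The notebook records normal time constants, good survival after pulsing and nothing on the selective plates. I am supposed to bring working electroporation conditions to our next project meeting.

I cannot tell which E. coli made this DNA, so I will remake it in Dam⁺ Dcm⁺ TOP10 before touching the settings. Plasmid lacking Dcm methylation, or both marks, can yield nothing in this species however good the pulse looks. The evidence is slim, so I will run equal amounts of old and new DNA together and check colonies by PCR. If yields remain poor, I will consider cells cured of the native plasmid. It may separately obstruct IncP vectors, and switching to conjugation would leave that obstacle in place.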